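When you write cell-sized channels by femtosecond laser cavitation in 4 mg/ml rat-tail collagen I, the age of the gel decides whether they survive. Channels written straight after thermal gelation close as the bubbles collapse, whereas those written 24 hours later stay open. Casting and writing in one session therefore costs you the lumens you meant to perfuse or seed.

A possible explanation is that freshly set collagen is only partly crosslinked and too weak to hold a lumen, although changes in hydration or dissolved gas could also be responsible. Waiting a day works either way, and collagen that is already a day old needs no further wait. Fresh gel is also fine when you need no open lumen, as when aligning the laser.

Before casting, treat glass and PDMS with aminosilane and then glutaraldehyde to counter the collagen's tendency to detach. One workable writing setup is 800 nm light at 1.2–1.4 W with a 40×, 0.8 NA water objective. With this setup, at 50 µm depth, doses above roughly 2 × 10⁵ J/cm² cause cavitation and give 8–10 µm lumens, while lower doses leave tracks a micrometre wide or less. At constant dose, horizontal channels narrow with depth over 50–200 µm, so calibrate in aged gel at each working depth.

For single-file MLO-Y4 cells, aim for 8 µm. Widening to 12 µm improves cell-to-cell connectivity but admits several cells together. Tune the width for other cell types.

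Judge channels only once the bubbles have cleared. Image them by confocal reflectance and perfuse roughly 0.5 µm fluorescent beads before seeding, because cells block bead flow.

The need for ageing is not established for other collagen preparations, much wider channels, GelMA or PEGDA. In those cases, wait anyway if a day costs little and harms nothing. Otherwise, or to shorten the wait, write identical lines at your preferred gel age and at 24 hours. Inspect both sets at the same delay after writing, and adopt the earlier age only if its channels reliably stay open and pass beads.

For 4 mg/ml rat-tail collagen, cast the gel the day before your laser session, keep it hydrated, and give it 24 hours before you write.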